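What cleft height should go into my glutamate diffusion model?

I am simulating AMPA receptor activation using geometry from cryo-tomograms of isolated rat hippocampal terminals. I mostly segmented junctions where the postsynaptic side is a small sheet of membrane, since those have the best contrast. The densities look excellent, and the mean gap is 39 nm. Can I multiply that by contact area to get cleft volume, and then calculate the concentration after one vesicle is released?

The small sheet of membrane is what worries me. It suggests that you selected synaptosomes with open postsynaptic patches. These can stay attached at around 40 nm when intact spacing is about 31 nm, with perfectly convincing densities and vesicles. Terminals whose postsynaptic side has sealed tend to measure about 32 nm.

For N molecules spread over area A and height h, concentration is N/(A × h). A height 30% too large therefore makes the concentration nearly a quarter too low, and that error feeds into your receptor kinetics. I would settle the height first:

1. Reopen all the tomograms, including those you skipped. Track each postsynaptic membrane in depth and tag it sealed, open or uncertain before looking at widths.
2. If you need more sealed examples, spin fresh homogenate for 10 minutes at 800 g and image both types from that supernatant. This gives you an internal control matched for age, buffer and imaging.
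3. Measure between the facing membrane surfaces, because that is the space glutamate occupies. If your segmentation follows bilayer centers, subtract about 4–5 nm. My round figures are not tied to a definite landmark, so don't paste them into the model.
4. Summarize the types separately. Pooling yields about 32 + 8f nm for an open fraction f, which would make your simulated response depend on particle picking.
5. Work out open minus sealed in each preparation and look for a consistent offset.
6. Compare the sealed widths with identically measured intact synapses. If they agree, use either for h. If both isolated types are off, look into buffers, tissue source and measurement settings first.

Do run those checks, because the evidence is slim and comes from terminals frozen in low-salt sucrose with EDTA. Purified terminals returned to physiological saline might show no widening. Your existing segmentations remain useful for mapping postsynaptic organization.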